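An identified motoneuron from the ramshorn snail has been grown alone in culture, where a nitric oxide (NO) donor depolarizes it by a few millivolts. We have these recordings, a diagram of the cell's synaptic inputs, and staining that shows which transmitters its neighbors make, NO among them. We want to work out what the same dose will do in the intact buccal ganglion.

Take a simple saturating curve as an illustration: depolarization is V(c) = Mc/(K + c), where c is NO concentration, M the maximum effect, and K the half-saturating concentration.

An experiment adds a dose d to an ambient level a, and measures

ΔV = V(a + d) − V(a) = MKd/[(K + a)(K + a + d)].

In isolation, a is near zero, giving Md/(K + d). In the ganglion, neighbors may hold a far above K. Then ΔV approaches zero without any synaptic inhibition. This is occlusion, and lowering a should undo it.

Therefore, incubate ganglia for one to two hours with the NO synthase inhibitors L-NAME (1 mM) and 7-nitroindazole (100 µM), and others equally long with vehicle. Apply the original donor dose, which needs no enzyme. Compare the groups' changes in potential between spikes at fixed times.

Recovery toward the culture value supports occlusion. Because V(a) falls, the inhibited baseline should also be more negative. Experimental support is narrow and saturation is only inferred, so check both predictions in your preparation.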